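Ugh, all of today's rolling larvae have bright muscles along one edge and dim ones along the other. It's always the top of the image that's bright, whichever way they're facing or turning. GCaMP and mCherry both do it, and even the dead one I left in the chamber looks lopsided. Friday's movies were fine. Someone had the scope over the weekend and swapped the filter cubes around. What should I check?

Your best bet is a badly seated cube or a turret between stops. A gradient fixed to the image, in both channels and a dead larva, points to the optics.

Image a uniform fluorescent slide or thin film of fluorescein, rechecking after each step:

- Reseat the cubes, confirm they're Friday's set, and click the turret home. If only one cube gives the gradient, look for a crooked filter or dichroic.
- Push sliders and the camera port selector fully into position, then center and open the field diaphragm.
- Reseat the light guide or realign the lamp.

If it persists, take slide and dark images for flat-field correction in each channel. Grab a set before touching anything, too, since that and the GCaMP/mCherry ratio may rescue today's movies.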